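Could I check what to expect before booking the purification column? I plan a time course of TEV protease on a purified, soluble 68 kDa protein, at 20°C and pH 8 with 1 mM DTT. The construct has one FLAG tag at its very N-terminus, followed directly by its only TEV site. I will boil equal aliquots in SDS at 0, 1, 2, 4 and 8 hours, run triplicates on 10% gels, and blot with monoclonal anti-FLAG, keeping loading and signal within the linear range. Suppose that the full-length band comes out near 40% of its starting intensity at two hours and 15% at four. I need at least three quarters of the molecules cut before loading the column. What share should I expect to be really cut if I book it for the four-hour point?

What does the blot actually count? Cutting releases the only FLAG tag on a tiny peptide that will not be retained as a band on a 10% gel. The remaining signal therefore counts uncut molecules, suggesting 100 − 15 = 85% cleavage.

Could the product contaminate that band? It is only about 2 kDa smaller and may comigrate, but it has no tag and is invisible to the antibody. Could saturation or loading mislead me? Equal aliquots, triplicates and linear signal largely dispose of both.

Could the signal vanish without TEV cutting? Precipitation seems unlikely for a soluble protein in these mild conditions, and boiling whole aliquots in SDS would recover suspended aggregates anyway. A contaminating protease could clip the tag, but the protein is purified and nothing stated points to one. TEV acting at its only site is much the likeliest cause.

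Do the two time points agree? If 40% survives two hours, first-order cleavage predicts 0.40 × 0.40 = 16% at four, very close to the 15% given. That does not independently identify the protease, but it gives no sign of a dying enzyme or a substantial resistant fraction.

Is the margin large enough? Missing the target would require more than 25% to remain, which is 25/15, or about 1.7 times the measured signal. If I assume a relative error of 20%, the remainder could reach 15 × 1.2 = 18%. Even tripling that error gives 15 × 1.6 = 24%, still just within the requirement.

I would book the column for the four-hour point and expect about 85% of the molecules to be really cut. With the same reaction conditions, I am quite confident that you will clear three quarters.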